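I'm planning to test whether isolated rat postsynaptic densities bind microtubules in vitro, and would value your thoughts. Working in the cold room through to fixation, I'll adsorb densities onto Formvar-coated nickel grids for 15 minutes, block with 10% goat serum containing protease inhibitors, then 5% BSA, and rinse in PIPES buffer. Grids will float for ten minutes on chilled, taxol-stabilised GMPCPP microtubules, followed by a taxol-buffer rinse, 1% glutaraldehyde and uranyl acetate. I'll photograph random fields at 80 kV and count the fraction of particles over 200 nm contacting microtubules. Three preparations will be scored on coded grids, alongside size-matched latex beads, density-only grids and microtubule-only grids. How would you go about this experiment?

Cold is the first thing to weigh, because ordinary microtubules would depolymerise during a chilled incubation and give a false negative. Yours have both a GMPCPP lattice and taxol, which together should comfortably withstand ten minutes in the cold. Taxol remains in the rinse, glutaraldehyde precedes the acidic stain, and the microtubule-only grids will show whether intact polymers survive. Chilling could weaken some interactions, so a negative result would apply to these conditions, but it also helps preserve the densities.

Chance contact is the next concern, since long microtubules can settle across any raised particle or be drawn against it during drying. Serum and BSA should reduce sticking to the film, and rinsing before fixation removes loose polymers that might otherwise be cross-linked in place. Size-matched beads then estimate the remaining incidental contact. They do not reproduce a density's surface chemistry, but they are a reasonable baseline for asking whether binding occurs, without claiming a particular binding partner.

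Serum could introduce proteases or mask sites. However, you have included inhibitors, are working cold and rinse before adding microtubules, and there is no particular reason to expect blocking to cover all the relevant sites. Density preparations can also contain tubulin and filamentous contaminants, but the density-only grids will reveal anything resembling an added microtubule. Conversely, microtubule-only grids will expose tubulin aggregates or stain deposits large enough to be counted as particles. PIPES avoids the precipitation that phosphate would cause with uranyl acetate.

I would go ahead as planned. I am fairly confident that the main risks are covered by your materials and controls, and a contact fraction consistently above that of the beads would support the conclusion that isolated densities bind stabilised microtubules in vitro.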